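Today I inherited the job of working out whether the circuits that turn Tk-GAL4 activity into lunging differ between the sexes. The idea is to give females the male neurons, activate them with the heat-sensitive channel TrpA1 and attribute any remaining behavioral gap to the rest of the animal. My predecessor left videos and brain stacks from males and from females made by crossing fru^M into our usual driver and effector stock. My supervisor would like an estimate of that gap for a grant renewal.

The tempting first move is to subtract female lunge rates from male rates, assuming that fru^M gave everyone the same neurons. But these females are fru^M/+, so I should expect an incomplete cluster. My estimate would mix having fewer cells to activate with differences elsewhere in the fly.

I need fru^M/fru^4-40 females, whose cell number and gross morphology match those of males. They have no more FruM-producing copies than the present females, and why the second allele matters is unresolved.

I will cross the deficiency into the effector stock, recombining third-chromosome inserts as needed. If I need a recombinase, I will choose Otd-nls:FLPo, since fru^FLP would introduce a hypomorphic allele. My controls will be females lacking fru^M and males that are +/+, +/fru^4-40 or fru^M/fru^4-40. The inherited females will remain a separate group.

Before comparing behavior, I will verify counts per hemibrain, including faint cells, and compare registered projection volumes. I still expect much less lunging from females with the full cluster. That gap belongs in the renewal, because missing Tk-GAL4 cells cannot explain it.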